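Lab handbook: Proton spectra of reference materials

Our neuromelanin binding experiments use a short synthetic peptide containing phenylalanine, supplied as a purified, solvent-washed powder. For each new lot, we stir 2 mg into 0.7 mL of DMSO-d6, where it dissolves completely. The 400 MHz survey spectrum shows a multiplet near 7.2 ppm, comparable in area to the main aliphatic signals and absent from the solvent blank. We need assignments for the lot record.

Assign this material from a single solution in the usual way.

1. Confirm that the liquid is clear and free of sediment. Repeated extraction and diffusion measurements are needed for solids such as neuromelanin, where only about 5% dissolves and loosely held traces can rival the sample's own signals. Here the whole powder enters solution, so a trace impurity remains a trace and there is no pellet to extract again.

2. Collect an ordinary proton spectrum, starting with 32 to 64 scans. Milligrams of dissolved peptide give ample signal. Allow full relaxation between scans so that the integrals are reliable.

3. Set residual DMSO to 2.50 ppm and compare with the blank. This identifies water and anything introduced by the solvent.

4. Integrate against a resolved peptide signal of known proton count. Assign the multiplet near 7.2 ppm to phenylalanine if it accounts for five protons per phenylalanine residue, as its ring requires.

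5. Assign the remaining signals, using COSY to identify coupled neighbors where needed. File the spectrum with the lot number so that later deliveries can be compared.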